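Vigorous growth looks like good news to anyone editing yeast. With a CRISPR plasmid that repeats a promoter, however, vigorous colonies are often unedited, probably because recombination has removed the machinery that slows their neighbours. More generally, recovering cells under a cost favours those that evade it.

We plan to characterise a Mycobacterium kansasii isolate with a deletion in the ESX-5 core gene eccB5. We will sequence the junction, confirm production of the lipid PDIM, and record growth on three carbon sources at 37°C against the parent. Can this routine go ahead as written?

The isolate lives without a gene that related slow growers need, so recovery may have selected an evader.

| Part | Yeast | Mycobacterium |
|---|---|---|
| Cost | Cutting and repair | Losing ESX-5 |
| Suspected escape | Plasmid recombination | Leaky outer membrane |
| False reassurance | Selectable marker | PDIM |

Genotyping exposes the yeast failures, but would miss this escape. A leak could ease nutrient entry and make the deletion look mild. That is an extrapolation for this species, and needs checking first.

Remember that ESX-5 mutants can be permeable despite normal PDIM. Assay the barrier with ampicillin–clavulanate discs on parent, mutant and complemented mutant, in triplicate. Try 200 µg and 25 µg, and make sure that this dose separates the parent from a known leaky control. If both derivatives are hypersensitive, check that complementation restored PE_PGRS protein secretion. If it did, infer a background defect, and assign only reversible phenotypes to eccB5.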